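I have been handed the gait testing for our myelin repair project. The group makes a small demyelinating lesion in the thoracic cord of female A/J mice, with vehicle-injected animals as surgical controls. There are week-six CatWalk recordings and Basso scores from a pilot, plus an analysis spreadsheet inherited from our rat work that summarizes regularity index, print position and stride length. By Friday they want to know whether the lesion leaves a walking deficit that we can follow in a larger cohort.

A quick pass through that spreadsheet could report normal function in mice that are still impaired. A/J mice walk oddly without any lesion, with regularity of roughly 50%, abnormal paw placement and short strides. Mild damage may add little to any of my three columns. If I borrowed a near-100% norm, I would make the opposite mistake and blame the lesion for a strain trait.

So I need different readouts. I will nominate girdle support first and four-paw support second, since the way an animal bears weight can change even when its step order is already untidy. The basis for this is thin, and it concerns contused males at eight weeks. My lesion, sex and time point all differ, so our pilot has to test the choice.

First I will verify plantar stepping and find at least three uninterrupted crossings for each mouse. For each crossing, I will add the time on the two forepaws alone to the time on the two hindpaws alone, divide by total analyzed time and multiply by 100. That gives girdle support. I will do the same with time on all four paws, then average within each mouse.

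Next I will compare lesioned mice with the concurrent A/J controls. The tests will be two-sided because I cannot predict the direction. I will rerun them adjusting for speed, as dawdling alone increases multi-paw support. Any measure on which controls resemble lesioned mice gets demoted.

Then I will look at the Basso scores. An open-field deficit with flat gait results would make me doubt the sensitivity of my readout.

Finally, I will fix the outcome for the new cohort and request about 16 × (SD/difference)² mice per group, using our own estimates. That gives about 80% power at two-sided α = 0.05. Friday's answer will be provisional until that cohort confirms it.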